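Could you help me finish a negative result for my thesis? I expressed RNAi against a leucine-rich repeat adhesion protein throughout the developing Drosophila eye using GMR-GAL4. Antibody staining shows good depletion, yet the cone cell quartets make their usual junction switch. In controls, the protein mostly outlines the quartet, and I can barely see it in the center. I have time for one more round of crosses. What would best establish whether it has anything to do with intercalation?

The usual next move is to add a stronger hairpin and count more eyes, but that would again deplete all the cells together. If competing junctions respond to relative adhesion, even complete depletion could leave the outcome unchanged. Spend your crosses on removing the protein from selected cells.

First, drive your existing hairpin with a heat-shock FLP-out GAL4 and a fluorescent marker. Keep the heat shock brief so that clones cover only parts of ommatidia, and verify depletion with your antibody.

Second, note which of the four cone cells and two primary pigment cells are marked in every ommatidium. Your staining makes the pigment cells especially interesting, because a protein at the outer boundary can affect a central junction where it cannot be seen.

Third, tally knockdown separately for the anterior and posterior cells, which give up their contact, the polar and equatorial cells, which build one, and the enclosing pigment cells. Split each tally into one cell affected or both. Take the most care here, since a single "contains a clone" category can wash out the effect.

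Fourth, dissect at an age when wild-type quartets have finished switching. Label each as complete, still holding the original junction, stuck at a four-way vertex, or missorted. For each category, report the number defective over the number examined.

Fifth, compare those fractions with unmarked ommatidia in the same eyes and with your GMR animals. Trouble concentrated in mixed ommatidia suggests that differences between cells matter.

Finally, see whether the vulnerable positions line up with your staining and with clones depleted of the binding partner, if one is known.

Remember that RNAi may leave some activity, and that disruption by an artificial imbalance does not show that a natural one powers the switch. Until the classes are well sampled, write that eye-wide knockdown permitted normal intercalation and that effects of unequal levels remain open.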